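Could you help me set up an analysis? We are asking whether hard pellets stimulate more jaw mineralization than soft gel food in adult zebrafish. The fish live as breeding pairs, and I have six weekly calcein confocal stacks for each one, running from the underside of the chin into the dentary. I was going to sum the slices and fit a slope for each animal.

Your green signal comes from two sources: mineralizing bone and the dead, keratinized caps of breeding tubercles above it. Caps can drop off within a day, often after spawning, and staining takes 7–14 days to return. Summing everything would build that turnover into your slopes.

Reslice each stack vertically, identify the shallow hollow cones, and mask the epidermis, setting its depth individually. Only then sum a consistent region of dentary, preferably between tubercle patches. Plot cap fluorescence alongside it, and if the two move together, recheck your boundary before fitting.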